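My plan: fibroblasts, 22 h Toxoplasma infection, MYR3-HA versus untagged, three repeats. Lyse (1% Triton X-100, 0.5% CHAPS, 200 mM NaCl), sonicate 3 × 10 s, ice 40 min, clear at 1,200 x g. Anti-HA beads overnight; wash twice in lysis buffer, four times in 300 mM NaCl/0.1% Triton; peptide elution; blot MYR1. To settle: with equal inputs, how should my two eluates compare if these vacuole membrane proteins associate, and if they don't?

Two proteins from one membrane could come down together simply by sharing an undissolved fragment. A 1,200 x g spin wouldn't remove small fragments, and the untagged control wouldn't reveal them, so this depends on whether the detergent runs out. You have 15 mg/ml of detergent against roughly 0.2 to 1 mg/ml of lipid in a typical lysate. That is at least a tenfold excess, helped by sonication and hours of exposure. Micelles will be at roughly 100 µM and these proteins probably at nanomolar levels, so chance sharing is negligible. Even the 0.1% Triton wash is about seven times its critical micelle concentration. Resistant patches could survive, but are unlikely to supply a strong band. Reprobing for an abundant vacuole membrane protein such as GRA7 would check this.

The opposite risk is losing a real complex. Overnight binding and six washes favour interactions that last through tens of minutes of washing, so a partner that dissociates in seconds would disappear. Cold 300 mM salt and these mild detergents usually preserve stable membrane complexes, so this mainly limits what a negative means.

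If the proteins associate stably, expect clear MYR1 in the MYR3-HA eluate and little or none in the untagged eluate. If they don't, both should be blank or similarly faint, despite good MYR3-HA recovery. Your plan distinguishes those outcomes. Enrichment would support a shared complex, though not necessarily direct contact, while a negative would leave transient association open.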